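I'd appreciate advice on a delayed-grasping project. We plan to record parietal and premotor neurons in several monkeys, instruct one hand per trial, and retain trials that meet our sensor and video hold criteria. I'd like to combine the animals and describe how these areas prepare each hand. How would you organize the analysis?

Keep the animals separate until you have examined their motion. Hold criteria can admit tiny movements that identify the instructed hand. One animal is the whole basis for that observation, but pooling could let one such animal shape your result. Its movements could conceivably generate short-lived tuning that resembles preparation.

Begin by archiving continuous traces with a reference taken ahead of the cue. In each monkey's retained trials, decode the instruction from cue and delay motion with a linear classifier, scoring held-out trials by cross-validation. Repeat with shuffled labels. A reliable advantage for the true labels warns of a confound without proving or correcting it.

Next, check whether the neural tuning also appears in monkeys whose motion is uninformative. For those animals, your preparatory interpretation is reasonable.

For any monkey with informative motion, compare firing between hands after matching trials on movement, alongside random selections of equal size. Describe effects lost only through matching as movement-linked, and take the persistent effects forward as candidate cue or selection signals.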